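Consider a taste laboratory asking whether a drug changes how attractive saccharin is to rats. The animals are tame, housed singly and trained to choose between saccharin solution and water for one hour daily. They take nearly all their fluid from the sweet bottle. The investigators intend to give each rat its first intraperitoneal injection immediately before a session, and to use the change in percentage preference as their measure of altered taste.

Let S be sweet intake and W be water intake. Preference is P = 100S / (S + W), so it can fall through either a smaller S or a larger W.

Suppose that being injected adds a volume E of water and leaves S alone. The new preference is P′ = 100S / (S + W + E). Subtraction gives

P − P′ = P × E / (S + W + E).

Extra water equal to a quarter of normal total intake therefore removes a fifth of the score, taking 95% to 76% with no loss of sweet drinking. Starting near ceiling offers no protection.

Unfamiliar injections can produce such extra drinking in handled male mice offered sucrose, possibly through stress. The evidence is narrow and does not establish it for rats or saccharin, so E must be measured here. The procedure follows from the equation.

1. Estimating E requires knowing the usual W. Record both volumes over three or four uninjected sessions. Since W is small, subtract drip measured on an empty cage.
2. E belongs to the injection itself, so reveal it by injecting vehicle immediately before a session. Restraint alone is no substitute.
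3. If water rises, repeat the injection and session on consecutive days until drug day, budgeting about two weeks overall. In mice the response can persist with alternate-day injections and fade with daily ones, although accumulated experience may contribute.
4. E is absent on rest days, does not appear in S and is easily lost in the variation of total intake. Judge readiness from W on injected days. A provisional rule is three successive sessions with W and P in their uninjected ranges.
5. Some E may remain, so take the last vehicle sessions as baseline and run vehicle alongside the drug.
6. Examine S and W before P. If W rises in all groups, habituate longer and retest before concluding that taste has changed.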